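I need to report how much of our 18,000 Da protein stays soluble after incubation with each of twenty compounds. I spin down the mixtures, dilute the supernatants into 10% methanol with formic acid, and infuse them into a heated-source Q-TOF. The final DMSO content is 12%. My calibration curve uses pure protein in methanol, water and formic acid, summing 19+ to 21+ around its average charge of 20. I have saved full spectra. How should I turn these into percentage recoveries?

Revisit the charge states before calculating recovery. Despite its reputation for supercharging, 12% DMSO can move an acid-unfolded protein to lower charge. Signal leaving 19+ to 21+ would then look like precipitation. This does not happen in every lab, so look for stronger low-charge peaks in your saved spectra.

Multiplying 20 by 0.85–0.9 suggests a centre near 17+ or 18+. From m/z = M/z + 1.007, those lie at 1059.8 and 1001.0.

Next, infuse a known amount of protein in the exact 12% DMSO solvent at your sample source settings. Calculate average charge as Σ(zI)/ΣI, where I is the intensity at charge z, and choose the three adjacent states with the largest sum. They should include the tallest peak, and shifting them either way should not improve the sum.

Rebuild the calibration in that solvent, and integrate the same states in standards and samples. Recovery is 100 times the measured concentration divided by that expected after dilution. Afterwards, flush and repeat a DMSO-free standard to check for carryover.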